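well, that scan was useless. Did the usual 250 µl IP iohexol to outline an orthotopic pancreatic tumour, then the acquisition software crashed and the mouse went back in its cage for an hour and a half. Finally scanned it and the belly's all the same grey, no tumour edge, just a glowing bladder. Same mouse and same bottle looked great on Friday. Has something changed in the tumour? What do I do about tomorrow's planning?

Nothing here suggests the tumour has changed. Over those 90 minutes, the iohexol was absorbed from the peritoneum and excreted by the kidneys, hence the glowing bladder. You only get an edge while contrast is still pooled around the tumour.

Go ahead tomorrow with the same bottle and a fresh 250 µl. Restart the software, warm up the tube and run a test acquisition first. Then anaesthetise, inject, gently massage the belly and scan at about 5 to 10 minutes, or match Friday's delay. Aim to finish imaging within 20 to 30 minutes, and inject each mouse only when the scanner is ready for it. If you're treating too, keep the mouse in position through delivery.

Today's dose should clear overnight. Check that the mouse is well hydrated and that your protocol allows the repeat injection and anaesthetic.

Take a quick preview before the full scan. If contrast is pooled on one side, gently roll the mouse and try again. A bright pocket under the skin or inside bowel means a misplaced injection, and the latter needs a word with the vet.

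If it crashes again and the outline fades, redose within your approved limits or postpone. Friday's scan is useful for checking size, but the pancreas moves too much to aim from it.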